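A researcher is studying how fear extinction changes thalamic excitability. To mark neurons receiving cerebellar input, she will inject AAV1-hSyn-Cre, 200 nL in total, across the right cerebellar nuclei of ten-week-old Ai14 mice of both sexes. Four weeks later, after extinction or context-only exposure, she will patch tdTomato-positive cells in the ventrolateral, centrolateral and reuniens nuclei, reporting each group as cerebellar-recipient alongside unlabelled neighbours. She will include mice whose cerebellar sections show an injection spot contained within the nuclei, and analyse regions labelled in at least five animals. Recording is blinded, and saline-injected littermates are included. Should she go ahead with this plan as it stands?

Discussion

The plan requires tdTomato to mean that a neuron receives cerebellar synapses, so the task is to work out how else Cre could arrive. AAV1 travels retrogradely as well as across synapses. That would confuse a reciprocal pathway, but these thalamic nuclei do not appreciably project to the cerebellar nuclei. Spontaneous Ai14 recombination is also a minor concern, since it is rare and the saline littermates will reveal it.

Next consider virus reaching other places. Saline animals have no virus to escape, so they cannot test this. The cerebellar nuclei lie beside the fourth ventricle and close to the vestibular and parabrachial nuclei, which have their own ascending projections. Very little Cre switches Ai14 on permanently, so a cell reached by stray virus can be as bright as a true recipient. A contained spot shows where most of the injection landed without excluding that spread. Requiring five animals does not help, because the same surgery can reproduce the same leak.

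Whether this matters depends on the target. The left ventrolateral and centrolateral nuclei receive substantial input from the right cerebellar nuclei, making direct transfer the likeliest explanation for their labelled cells. Direct input to reuniens is much less secure and probably sparse, while its brainstem inputs are broad. Even a little off-target transfer could therefore account for much of its labelling. Since reuniens participates in extinction, she could find a real excitability change there and wrongly assign it to cerebellar recipients. Blinding would not catch that error.

She should go ahead with the ventrolateral and centrolateral recordings, but validate reuniens before committing animals to that claim. In a small cohort, she should add a cerebellar channelrhodopsin vector with minimal transsynaptic spread and test whether red reuniens cells show light-evoked currents that persist in TTX plus 4-AP. Misidentification is a substantial risk rather than a certainty, but the present controls clearly cannot exclude it.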